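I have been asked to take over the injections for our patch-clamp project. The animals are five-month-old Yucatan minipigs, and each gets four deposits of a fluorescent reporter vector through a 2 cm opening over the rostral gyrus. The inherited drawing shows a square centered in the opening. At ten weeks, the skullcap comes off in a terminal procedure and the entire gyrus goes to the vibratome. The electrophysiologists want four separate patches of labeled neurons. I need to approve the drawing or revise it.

The age and the ten-week wait make me pause. Over that time the skull will thicken and remodel, and cortex on the lateral side of the opening may finish up beneath bone. If anyone needed to see these patches through the original hole, I would move them into the medial half and space them from front to back.

However, we remove the skullcap and slice the whole gyrus. Nobody looks for fluorescence until the tissue is in a dish, so the final position of the rim has no bearing on what we can find. What matters is keeping the patches apart, and the square does that well.

My plan is therefore the ordinary one.

First, I will center the opening over the target, staying clear of the sagittal sinus.

Second, I will inject at the four corners as drawn, moving a point only as much as needed to avoid a vessel. I will record each depth and volume.

Third, I will photograph the sites against the vessels and sulci, since those landmarks will come with the tissue to the bench.

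Fourth, I will protect the surface before closing, because adherent dura could still tear the cortex at harvest. I will tuck a flat silicone disk 5–10 mm under the dural edges, glue it to the dura, and close the skin over it.

Fifth, at ten weeks I will transfer the gyrus into cold, oxygenated cutting solution, orient it from the photograph, and slice through all four sites.

Finally, I will screen the slices for fluorescence. If a patch is absent, I will check the neighboring slices and then the injection record.

I am approving the drawing unchanged.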